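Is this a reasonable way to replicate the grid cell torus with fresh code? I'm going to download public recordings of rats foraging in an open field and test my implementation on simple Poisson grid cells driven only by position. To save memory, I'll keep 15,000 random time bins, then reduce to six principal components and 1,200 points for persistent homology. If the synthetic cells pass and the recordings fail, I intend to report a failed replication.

That could produce a false failure. Compared with the most active vectors, random bins strengthen the Poisson torus but drastically weaken the recorded one, whose active moments may reflect orderly oscillation peaks.

Run both datasets with the 15,000 most active vectors and several random draws, scoring H1 and H2 separately against an ideal torus. If conclusions differ beyond draw variability, try adopting both selections as your main analysis. Include simulated cells with shared oscillations, which react like recordings and match them better on active vectors. Report failure only if both selections fail.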